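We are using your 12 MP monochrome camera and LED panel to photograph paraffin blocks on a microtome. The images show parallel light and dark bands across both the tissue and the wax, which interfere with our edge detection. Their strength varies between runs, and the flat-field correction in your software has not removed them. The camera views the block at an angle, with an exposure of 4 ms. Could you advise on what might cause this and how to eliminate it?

The likeliest cause is LED flicker interacting with a rolling shutter. Rows are exposed at different moments, so the bands shift between frames and flat-field correction cannot remove them. To check, take ten frames of stationary white paper at the same settings, then follow whichever case fits.

1. If bands follow the sensor rows and move, suspect panel dimming or supply ripple. Run the panel at full brightness, controlling exposure with the aperture or a neutral density filter, or use a flicker-free constant-current driver. Otherwise, expose for a whole number of flicker periods.
2. If they disappear with the panel as the only light source, room lighting is responsible. Shield the setup, or use 10 ms on 50 Hz mains and 8.33 ms on 60 Hz.
3. If the paper is clean and the bands stay fixed on the block, they are probably knife marks or chatter. Marks along the cutting direction call for a fresh blade, while ripples across it call for tighter clamps, slower cutting and a check of the clearance angle. Both stand out when the panel reflects straight into the camera, as in Brewster's angle setups (about 57° from normal). If yours does, keep any polarizer in place and try moving the panel a few degrees off, comparing offsets on one face. Accept faint stripes, since going too far, or crossing polarizers, reveals buried tissue and blurs edges.

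Afterwards, lock exposure and gain and acquire a new flat field, since the old one may contain bands. Recheck thresholds, as moving the panel can reverse tissue contrast. For existing images or residual stripes, try a Fourier notch filter before edge detection. If bands persist with the lens capped, send us raw frames and your settings so we can check the camera electronics.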